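Tagment fixed nuclei at 55 °C for stronger promoter signal

In bulk ATAC-seq, carrying the usual 37 °C tagmentation over to formaldehyde-fixed nuclei costs promoter signal. In fixed human B cells, 55 °C raises transcription start site (TSS) enrichment about 1.5-fold, whereas in native nuclei it lowers it. The hotter reaction recovers only part of the signal lost to fixation. It also yields more mitochondrial reads and shifts coverage slightly from enhancers toward promoters.

Fix cells in 1% formaldehyde for 10 minutes at room temperature and quench with 0.125 M glycine. Wash, then lyse for 3 minutes on ice in resuspension buffer with 0.1% IGEPAL, 0.01% digitonin and 0.1% Tween-20. Combine about 20,000 washed nuclei in 6.6 µl PBS/0.04% BSA with 10 µl 2X Omni or Nextera buffer, 0.2 µl 1% digitonin, 0.2 µl 10% Tween-20, 2 µl water and 1 µl Tn5. Incubate at 55 °C for 30 minutes. To reverse crosslinks, add 60 µl Buffer EB containing 0.067% SDS and 1.33 mg/ml proteinase K, and shake at 1,000 rpm for 15 hours at 65 °C. Column-purify, amplify with real-time monitoring (around 10 cycles), and size-select with 0.4X then 1.5X AMPure beads.

Judge libraries by TSS enrichment, fraction of reads in peaks (FRiP) and mitochondrial fraction together. FRiP barely changes with temperature in fixed nuclei, so on its own it misses the gain.

Why fixation reverses the effect of temperature is unknown. Crosslinks may protect chromatin from heat, or heat may simply redistribute Tn5 insertions toward promoters. The advice for promoter work holds either way.

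For a different system, split a fixed sample between 37 °C and 55 °C in replicate, sequence about 1 million reads per library, and compare all three metrics, using a common peak set for FRiP. Adopt 55 °C if TSS enrichment rises, FRiP holds and the mitochondrial fraction is acceptable. Where mitochondrial reads prove excessive, the first thing to try is washing nuclei between tagmentation and crosslink reversal, although this remedy is untested.

The gain is established in lightly fixed, frozen GM12878 cells, across several buffers and Tn5 sources. For other fixed cell types, fixed tissue, heavier fixation, paraffin-embedded specimens or low inputs, treat 55 °C as a starting point to check. Native mouse lung behaves like native B cells and does better at 37 °C.

By default, tagment lightly fixed nuclei at 55 °C for promoter-focused work, and keep native nuclei at 37 °C.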